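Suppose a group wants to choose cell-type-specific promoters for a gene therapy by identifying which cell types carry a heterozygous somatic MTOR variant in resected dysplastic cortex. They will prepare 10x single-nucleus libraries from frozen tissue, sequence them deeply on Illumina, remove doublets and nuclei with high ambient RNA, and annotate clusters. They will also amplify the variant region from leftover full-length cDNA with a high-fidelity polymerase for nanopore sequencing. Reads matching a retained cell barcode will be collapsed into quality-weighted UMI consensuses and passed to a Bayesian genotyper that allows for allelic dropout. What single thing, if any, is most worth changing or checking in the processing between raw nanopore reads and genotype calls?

The genotyper will be reliable if each consensus represents one original molecule, belongs to the assigned nucleus and carries that molecule's allele. Random nanopore errors at the variant are largely handled by consensus, missing alleles by the dropout model, and the worst physical contamination by the doublet and ambient filters. The weaker assumption is that every apparent barcode and UMI pair is a real molecule.

At an illustrative error rate of 1 to 2% per base, about 11 to 22% of reads have an error in a 12-base UMI. Clustering recovers most, but deep sequencing of a few MTOR molecules will still leave small, spurious families. Meanwhile, amplifying one locus creates many nearly identical templates, so an incompletely extended strand can prime on another molecule and join one nucleus's barcode to another's allele. A high-fidelity polymerase does not prevent this.

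Consider a wild-type nucleus with one captured transcript and hundreds of reads, a few of them mutant chimeras. Within the correct family, those reads are outvoted unless the exchange occurred very early. If UMI errors split them off, they become apparently independent mutant molecules with good base qualities. A genotyper expecting sparse, unbalanced alleles may then call the nucleus heterozygous, implicating the wrong cell type. Error-tolerant matching against retained barcodes alone can add further false molecules by pulling in reads from discarded droplets.

The deep Illumina data provide an accurate record of barcode and UMI pairs from the same cDNA, made without the targeted PCR. Requiring a match will lose some real molecules, depending on saturation, but missing calls are less damaging to promoter choice than false carriers.

The risk most worth addressing is therefore false molecules creating false carriers. Before building consensuses, reads should be assigned to Illumina-observed MTOR barcode and UMI pairs from all droplets, keeping only unambiguous matches to retained nuclei.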